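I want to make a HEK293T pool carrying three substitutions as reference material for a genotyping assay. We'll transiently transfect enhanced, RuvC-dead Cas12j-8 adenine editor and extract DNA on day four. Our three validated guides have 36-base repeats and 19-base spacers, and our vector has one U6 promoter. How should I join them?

Your protein lacks an activity that test-tube work says this job requires. But a purified system leaves out nearly everything in a cell, and can overstate what you must supply. Here, RuvC's role in array processing in vitro could persuade you to buy tRNAs and ribozymes you probably don't need.

In HEK293T, this dead editor uses a plain three-guide array about as effectively as single guides, and reportedly still edits efficiently without a 3′ ribozyme. How it does so is unknown.

Join your repeat-spacer units directly and finish with the terminator, about 172 bases before cloning ends. Because few arrays have been tested, compare yours with the separate guides and a three-plasmid mix at equal editor and total guide DNA. Reserve processing elements for an array that falls behind the mix by more than replicate variation.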